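A counter-screen in RNA interference is meant to discard hits that merely reduce reporter expression. Each is compared with a non-targeting RNA, which can itself reduce expression, possibly by partly matching a host gene. Faulty hits then pass, however closely the replicates agree.

Similarly, sodium chloride is the control when testing whether potassium chloride specifically protects cells from amoebae. At high doses it also prevents most killing, perhaps through osmotic or ion channel effects, and potassium's real advantage is concealed.

Each comparator moves the outcome in the treatment's direction, a bias that repetition cannot remove.

**Worked case**

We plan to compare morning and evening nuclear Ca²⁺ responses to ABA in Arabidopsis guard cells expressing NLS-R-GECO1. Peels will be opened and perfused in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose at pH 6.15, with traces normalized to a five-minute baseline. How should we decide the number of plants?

A sample size calculation would take the reference state on trust. If that state is already active, the expected effect is understated before any statistics begin. The perfusion buffer stands where the control RNA and sodium chloride stood, and it is active: its 20 µM CaCl₂ provokes nuclear fluctuations even in 50 mM KCl. These add peaks and raise the baseline, reducing normalized amplitudes. A real daily difference could be missed, and extra plants would only measure the mixture more precisely.

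Correct the baseline first, which here requires only an omission. Open stomata for three hours in full buffer, record the baseline without added CaCl₂, and apply 20 µM ABA in that same solution for 45 minutes. Keep the time without calcium short and equal in both sessions, since long withdrawal could weaken responses. Run a pilot this way, confirm flat vehicle traces, and calculate plant numbers from its between-plant variation in area under the curve.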